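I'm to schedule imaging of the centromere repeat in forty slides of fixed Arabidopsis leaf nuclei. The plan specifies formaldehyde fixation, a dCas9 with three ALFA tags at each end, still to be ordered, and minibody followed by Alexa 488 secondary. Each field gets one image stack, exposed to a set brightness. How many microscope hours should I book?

Bleaching between visits needn't concern me, since no field is imaged twice.

My estimate does depend on how many docking sites each probe offers to its detector. When signal is built on repeated sites, keeping their number low to spare the probe can cost light that the camera must then wait for. Here the sites are the six ALFA tags, and I'd be booking for exposures about twice as long as necessary.

With this two-layer stain, brightness rises almost proportionally from three tags to twelve, so six per end gives about double the signal of three per end. I can't extend that: twelve per end labels more weakly with more background, possibly because dCas9 is impaired. Short linkers add nothing measurable either.

I'll change the order to six tags at each terminus, time one slide with that protein, including focusing and stage movement, and book forty times that.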